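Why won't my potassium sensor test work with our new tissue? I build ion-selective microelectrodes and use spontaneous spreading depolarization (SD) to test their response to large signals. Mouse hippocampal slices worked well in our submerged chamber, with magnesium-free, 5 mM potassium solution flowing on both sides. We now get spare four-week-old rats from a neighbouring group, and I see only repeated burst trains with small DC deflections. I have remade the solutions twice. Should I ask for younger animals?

The likeliest cause is the switch to rats. Under your conditions, roughly three rat slices in four produce seizure-like events, which fits your burst trains, and SD is rare or absent. Going down to three weeks is unlikely to help, and neither is another batch of solution.

To check, run several mouse slices and several rat slices from the same reservoir. Keep them at 32°C and 5–7 mL/min, and record DC potential in CA3 for sixty minutes. Look for a negative shift of around 3 mV, ideally with a bright front creeping across the tissue. If the mouse slices show it, your rig and solution are working.

For routine sensor testing, either return to mice or evoke SD in the rats with a focal potassium puff, which also lets you choose the timing. If you need spontaneous SD in rats, use a true interface chamber. With mice, preserve the flow underneath, since losing it cuts the expected yield from about 80% to about 20%.

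Treat those percentages as rough guides from a single laboratory. The reason for the species difference is unsettled.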